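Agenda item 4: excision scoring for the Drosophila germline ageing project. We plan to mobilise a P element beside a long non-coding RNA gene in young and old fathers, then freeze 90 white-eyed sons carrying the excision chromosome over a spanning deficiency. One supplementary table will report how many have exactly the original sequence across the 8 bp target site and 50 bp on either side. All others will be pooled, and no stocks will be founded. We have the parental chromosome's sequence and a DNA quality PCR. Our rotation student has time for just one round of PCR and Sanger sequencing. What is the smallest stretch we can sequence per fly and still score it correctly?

The scored interval is 50 + 8 + 50 = 108 bp. Insertion duplicates the target site, so the reference is the parental flanking sequence with the element removed and one copy of the 8 bp retained. Every base must be read, since a substitution or tiny footprint can leave a band of apparently normal size. The remaining issue is whether anything else could produce a perfect read.

An intact homologue would do so by amplifying in place of a damaged excision allele. Here the sons carry a spanning deficiency, so the excision chromosome supplies the only template. Repair copied from the father's homologue could also restore the interval, and a rearrangement could lie farther away. Neither makes the score wrong, because the table reports sequence identity within the window, with no claim about repair mechanism or gene function, and no stocks depend on it.

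A missing band could reflect a deleted primer site, a retained element too long to amplify, or poor DNA. The first two belong in the pooled class, since excision deletions ordinarily extend outward from the insertion site and must disrupt the window before reaching a primer. The DNA quality PCR identifies the third. Longer amplicons would therefore mainly distinguish events that will be pooled anyway.

The practical limit comes from Sanger chemistry. The first 30 to 50 bases after the sequencing primer are unreliable, so that primer should end about 60 to 70 bp before the window. The opposite primer can sit closer, and one clean read covers the interval.

Sequence the 108 bp window in one direction from an amplicon of about 250 bp, with the sequencing primer about 70 bp outside the window. Count exact matches with a single target site as original. Pool altered sequences and absent bands, leaving flies that fail the quality PCR unscored. This can confidently be expected to suffice for the table.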